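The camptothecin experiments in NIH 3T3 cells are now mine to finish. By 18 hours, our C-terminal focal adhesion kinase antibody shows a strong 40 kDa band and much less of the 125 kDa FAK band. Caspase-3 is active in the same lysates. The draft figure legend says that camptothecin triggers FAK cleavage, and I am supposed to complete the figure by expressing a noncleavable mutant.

First I must put camptothecin on fibroblasts that have no full-length FAK and see whether the 40 kDa band still appears. I need an upstream exon disruption that leaves the internal promoter and downstream exons working. That unit encodes FRNK, a damage-inducible protein matching FAK from methionine 693 onward. A whole-locus deletion would remove both candidates and tell me nothing.

New FRNK plus unrelated FAK loss would reproduce our blot, and endogenous FRNK would show up beside any mutant I expressed.

Next I will check whether the band survives QVD-OPh, confirming that caspases are blocked. Suppression by actinomycin D at 0.2 µg/mL or cycloheximide at 5 µg/mL would support synthesis, though either can alter apoptosis. By RT-PCR, FRNK would raise its unique first exon and the shared region while leaving a FAK-only region flat. Deleting its specific noncoding region should then remove the band and spare FAK.

Not every line induces FRNK, so I cannot assume that ours does. Meanwhile, I will rewrite the legend to list the band, FAK loss and caspase activation as concurrent observations.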